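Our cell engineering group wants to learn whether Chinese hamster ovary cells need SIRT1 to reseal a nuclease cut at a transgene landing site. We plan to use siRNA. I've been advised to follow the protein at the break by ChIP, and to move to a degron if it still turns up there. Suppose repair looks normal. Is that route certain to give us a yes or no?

No. ChIP reveals recruitment that a western misses, but it does not by itself settle whether the protein is required. A degron is the first thing to try against persistent recruitment, with no guarantee of clearing the site.

The advice is still worth following. In human cancer cells with one induced break, strong SIRT1 knockdown can leave substantial signal at the cut, with recruitment only diminished or postponed. Whether hamster cells do likewise is unsettled, so treat local depletion as something to measure.

Sample targeting and non-target cultures before cutting and, as a first schedule, 0, 4, 16, 24 and 48 hours after the nuclease pulse. Crosslink with 0.5 mM disuccinimidyl glutarate for 30 minutes followed by 1% formaldehyde for 10, both at room temperature. Sonicate, perform ChIP for SIRT1 and its substrate H4K16ac beside the landing site, and plot input-normalized values against resealing.

Accept normal repair, within your detection limits, when controls recruit clearly and depleted cultures never do. With signal still appearing after knockdown, record the requirement as unresolved, build the degron line and take it through the same measurements.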